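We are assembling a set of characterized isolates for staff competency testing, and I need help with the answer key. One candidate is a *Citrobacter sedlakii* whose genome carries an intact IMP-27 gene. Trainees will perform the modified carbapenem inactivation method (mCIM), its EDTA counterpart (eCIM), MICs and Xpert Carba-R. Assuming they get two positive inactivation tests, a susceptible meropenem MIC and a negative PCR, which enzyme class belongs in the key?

The key should say metallo-β-lactamase (MBL). The time to withhold that call is when both inactivation tests are positive and no MBL gene has been identified. Meropenem-susceptible *C. sedlakii* carrying additional copies of the gene for SED-1, a serine enzyme, can produce that pattern with no MBL at all. Your candidate has a sequence-confirmed IMP-27 gene, so its positive eCIM means what it ordinarily means.

The other two results would not weaken the conclusion. MBL producers can have low carbapenem MICs, and Xpert Carba-R can miss IMP-27 even though IMP appears among its targets. A susceptible ceftazidime-avibactam result would not overturn it either.

Have the trainees run the tests with the usual quality control strains and apply the standard zone criteria. Give them the sequence result when they write their interpretation, since it is what confirms the class. You need no extra inhibitor work for this isolate. Enter it as "MBL producer, IMP-27," and mark the positive eCIM as correct.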